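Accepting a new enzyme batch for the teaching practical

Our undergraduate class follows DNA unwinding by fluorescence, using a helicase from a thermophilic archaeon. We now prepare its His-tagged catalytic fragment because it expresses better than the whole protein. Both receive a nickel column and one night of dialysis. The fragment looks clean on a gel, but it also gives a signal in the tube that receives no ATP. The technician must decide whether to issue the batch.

The usual response is to blame a nuclease and discard the batch, since the same protocol yields well-behaved whole protein. That overlooks the possibility that the fragment keeps bound nucleotide which the whole protein loses.

1. Compare their A260/A280 ratios against dialysis buffer, because a protein gel cannot reveal nucleotide. Expect about 0.6 for protein alone, and suspect nucleotide or nucleic acid near 1.

2. Return most of the fragment to dialysis, changing buffer until the ratio plateaus near 0.6. One night may be too short, since only released nucleotide crosses the membrane. A stubbornly high ratio calls for a nucleic acid test.

3. Run SDS-PAGE, because lost or degraded protein would also remove the signal.

4. Test treated and untreated portions at matched concentrations, with and without ATP. This matters most, as retention is sparsely documented and must be checked for our enzyme. If the treated portion now works only with ATP, carryover is likely and you can issue it. If it never works, suspect damage.

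5. Pursue nucleases or passive melting if depleted protein still gives the signal, because carryover is then less likely.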